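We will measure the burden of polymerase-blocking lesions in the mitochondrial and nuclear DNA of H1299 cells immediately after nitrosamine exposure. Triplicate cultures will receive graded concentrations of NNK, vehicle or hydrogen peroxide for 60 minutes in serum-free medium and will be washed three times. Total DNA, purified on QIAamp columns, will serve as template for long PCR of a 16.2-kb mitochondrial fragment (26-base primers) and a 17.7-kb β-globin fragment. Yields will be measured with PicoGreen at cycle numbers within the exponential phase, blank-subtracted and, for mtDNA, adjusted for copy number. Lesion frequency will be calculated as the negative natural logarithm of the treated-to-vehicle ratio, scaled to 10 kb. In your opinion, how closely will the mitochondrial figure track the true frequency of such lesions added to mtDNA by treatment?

The calculation assumes that lesions fall roughly at random and that only unblocked strands amplify. Background damage and column shearing then cancel in the treated-to-vehicle ratio, provided extraction is consistent.

Nuclear pseudogenes could dilute the signal, but they would need both primer sites, correctly oriented, across a nearly complete mitochondrial genome. Most are short, diverged fragments. Even an amplifiable insertion would supply a few copies against hundreds or thousands of mtDNA molecules, contributing roughly 1% or less. This would matter only when almost all mitochondrial amplification had been lost.

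Topology could also contribute, because nicking relaxes supercoiled mtDNA and can make it a better template, masking some damage. However, extraction and thermal cycling nick control molecules too, and normalization to a short mitochondrial amplicon should partly cancel the difference. Linearizing an aliquot outside the amplicon would reveal any remaining bias.

The mitochondrial figure should therefore track the net added polymerase-blocking lesions reasonably closely, as an average per strand at harvest. A ratio of 0.5 gives 0.43 lesions per 10 kb, while a 10% error in the ratio shifts the estimate by roughly 0.06. Values below about 0.1 will be hard to resolve, so a near-zero NNK result alongside a clear peroxide response would credibly indicate little blocking damage.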